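Staining for the marker O4 is meant to reveal which gene cocktails turn rat fat cells into myelin-forming cells. Yet the factor Sox10 alone induces O4 in cells that have not fully converted. Without a Sox10-only control, an incomplete cocktail can be declared a success.

A marker that can be acquired by two routes cannot show which route was taken, and the interesting one tends to get the credit for both.

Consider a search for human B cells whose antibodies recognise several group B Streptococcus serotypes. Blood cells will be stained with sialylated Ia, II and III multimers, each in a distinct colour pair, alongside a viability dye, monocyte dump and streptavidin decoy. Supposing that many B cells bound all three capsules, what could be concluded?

The inference runs from a label to one particular reason for carrying it, so any alternative route will swell the tally. Multiple binding is this experiment's O4. Its alternative route is probably attachment of sialic acid to Siglec receptors, which the dump, decoy and paired colours cannot exclude. The result would therefore not establish broadly reactive antibodies.

Repeat with split samples, pre-blocking one half with 10 µg/mL anti-Siglec-9. Multiple binders should decline while single-serotype populations persist. In the blocked half, count a cell as serotype-specific only if it shows exactly its two assigned fluorochromes. Report surviving multiple binders separately, as candidates whose antibodies still need testing.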